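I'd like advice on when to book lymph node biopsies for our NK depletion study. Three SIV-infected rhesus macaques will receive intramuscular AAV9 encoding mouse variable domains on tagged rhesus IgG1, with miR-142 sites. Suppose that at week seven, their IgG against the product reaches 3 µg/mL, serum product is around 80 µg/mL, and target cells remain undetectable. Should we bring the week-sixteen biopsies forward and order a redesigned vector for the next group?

Those readings would justify neither change. Mouse variable domains need not end expression, and anti-drug antibodies can reach a few µg/mL around week seven, then recede while depletion continues. Serum product can also fall from its early peak before settling.

Keep measuring both, along with target counts and tag staining, through week 13, without adding immunosuppressants. If product collapses as the response climbs, try another clone, grafting or immunosuppression for the next group. If product levels off and targets stay absent, take the biopsies at week sixteen and reuse the vector in animals with the same infection status.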